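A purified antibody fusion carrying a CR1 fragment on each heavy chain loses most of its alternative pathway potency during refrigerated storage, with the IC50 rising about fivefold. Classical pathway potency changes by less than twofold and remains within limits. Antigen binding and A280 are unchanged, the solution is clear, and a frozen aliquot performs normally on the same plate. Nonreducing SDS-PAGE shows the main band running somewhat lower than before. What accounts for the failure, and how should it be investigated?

The likeliest cause is proteolytic clipping at or near the linker by a trace host cell protease. Paired CR1 arms are severalfold more potent in the alternative pathway than separated ones, probably because they bind clustered C3b together. Classical inhibition gains little from pairing, and the freed fragment remains active in solution, largely preserving classical potency and A280.

- Compare stored and frozen material on reducing and nonreducing gels, blotting for CR1 and Fc. Look for shortened heavy chain and free CR1.
- Map the cut by deglycosylated LC-MS, which also distinguishes cleavage within CR1. If the chains are intact, investigate disulfide reduction or glycan loss.
- Incubate good material at 25 to 37°C with and without protease inhibitors, checking sterility too. Protection implicates a protease.

Store aliquots at −80°C meanwhile. Add a polishing step to remove the protease, and redesign the cleavage site if clipping persists. Monitor stability with the alternative pathway assay, since the classical one can pass clipped material.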